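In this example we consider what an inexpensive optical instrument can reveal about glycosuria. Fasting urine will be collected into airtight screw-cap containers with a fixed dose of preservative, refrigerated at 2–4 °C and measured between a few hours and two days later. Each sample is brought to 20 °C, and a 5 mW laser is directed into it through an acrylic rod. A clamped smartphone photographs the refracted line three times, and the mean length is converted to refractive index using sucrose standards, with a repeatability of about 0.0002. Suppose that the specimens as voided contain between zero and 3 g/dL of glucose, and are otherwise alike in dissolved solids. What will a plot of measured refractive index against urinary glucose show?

I first want the size of the signal. Dissolved glucose raises refractive index by roughly 0.0014 per g/dL, so 3 g/dL adds about 0.0043, some twenty times the repeatability. Sucrose standards are suitable because they calibrate refractive index itself, and bringing every sample to 20 °C controls a temperature effect of about 0.0001 per degree.

Could storage make the reading depend on sample age? Urea, creatinine and protein might break down, but refractive index reflects the total dissolved material, and the products would mostly stay in solution in a sealed container. Urea at roughly 1 to 2 g/dL contributes about 0.0015 to 0.003, so a substantial fraction would have to change before the net shift exceeded 0.0002. With preservative, refrigeration and at most two days, little will react. Creatinine and protein are normally far less abundant and matter even less. The same conditions suppress microbial glucose consumption, which would need to reach about 0.15 g/dL even to match the repeatability.

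I also consider urates or phosphates precipitating in the cold. Losing a few tens of milligrams per decilitre would shift the index by roughly 0.0001 or less, and some will redissolve on warming. Any remaining haze might blur the line, but would hardly erase the trend. The preservative itself adds a common offset at comparable fill volumes.

I therefore expect an approximately straight, rising plot with a slope near 0.0014 per g/dL and a total rise of about 0.004. Its intercept will lie above water's 1.3330, set by the other solutes and preservative, and the scatter should correspond to roughly 0.15 g/dL of glucose, with no appreciable effect of storage time. Trace glycosuria will be unresolved, but gram-per-decilitre differences will be clear. That relationship holds because these specimens are otherwise alike in dissolved solids; in unselected urine, differences in concentration could be as large as the glucose signal.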